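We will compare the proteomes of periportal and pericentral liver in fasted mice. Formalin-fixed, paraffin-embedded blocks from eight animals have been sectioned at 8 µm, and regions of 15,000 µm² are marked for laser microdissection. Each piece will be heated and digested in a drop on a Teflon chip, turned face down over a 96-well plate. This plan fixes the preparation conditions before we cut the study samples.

Samples will be processed in 13 µL of 25 mM triethylammonium bicarbonate (TEAB) without detergent. Dodecyl maltoside (DDM) is customary for limiting adsorption, but a hanging droplet touches only a little Teflon, so there is probably little loss to prevent. In this format, identifications tend to fall as DDM is added, even at low doses.

We will invert the chip over a prechilled plate, heat on a 90 °C block for 40 minutes with its lid off, and cool for five minutes. Each droplet will receive 2.5 µL of trypsin/Lys-C at 10 ng/µL and hang at 37 °C for one hour. After adding 1 µL of 10% formic acid, we will spin digests into conditioned C18 tips at 800 × g for one minute. Searches will omit fixed cysteine alkylation.

Results differ between laboratories and may not transfer to mouse liver. We will therefore first test 0%, 0.02% and 0.1% DDM on five matched regions each, alongside reagent and empty-membrane blanks. Conditions will be searched separately and judged on identifications, coefficients of variation and missed cleavages.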